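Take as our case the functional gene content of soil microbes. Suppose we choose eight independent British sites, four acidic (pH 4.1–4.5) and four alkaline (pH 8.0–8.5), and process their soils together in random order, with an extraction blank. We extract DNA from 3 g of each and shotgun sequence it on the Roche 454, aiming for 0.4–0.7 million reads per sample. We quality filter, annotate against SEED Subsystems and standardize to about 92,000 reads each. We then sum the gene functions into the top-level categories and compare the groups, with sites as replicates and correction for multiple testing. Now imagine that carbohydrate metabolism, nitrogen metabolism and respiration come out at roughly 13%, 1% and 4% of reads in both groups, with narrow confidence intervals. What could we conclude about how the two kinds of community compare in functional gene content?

Let's follow a gene from the soil to your percentage. It first has to be extracted, and tough spores may stay unbroken, while released DNA can stick to minerals and DNA from dead cells comes along too. Recovery may differ with pH, which the blank won't reveal. Still, this bias would have to cancel a real difference in all three categories to create your agreement, which seems unlikely.

After sequencing and filtering, the read has to match something in SEED. Many won't, probably half or more as a rough guess, and poorly characterized lineages lose the most. Your result therefore describes the recognizable fraction, so check the annotation rate in each group. Subsampling to 92,000 loses rare functions but still leaves about 12,000, 900 and 3,700 reads in these categories, which is ample.

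The largest loss comes last, when summing discards the gene's identity. Nearly every microbe needs carbon metabolism, nitrogen assimilation and respiration, so very different communities devote similar shares of their genomes to them. One terminal oxidase can replace another, or one sugar pathway another, without moving the total. A nitrogen function could rise tenfold, from 0.01% to 0.1% of reads, and be offset by a modest fall in the others. Such turnover is likely here, because a gap of four pH units strongly changes which bacteria are present. Narrow intervals only show that the totals are precise.

You could conclude that the communities devote similar proportions of annotated reads to these three broad categories, within your intervals. You could not conclude that they have similar functional gene content or are functionally redundant, and I would expect substantial differences underneath. Reanalyse the same reads at the subsystem and individual function levels, comparing overall profiles and then sufficiently abundant functions with false discovery control. Transporters, pH homeostasis and specific nitrogen and respiratory pathways are good places to look.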